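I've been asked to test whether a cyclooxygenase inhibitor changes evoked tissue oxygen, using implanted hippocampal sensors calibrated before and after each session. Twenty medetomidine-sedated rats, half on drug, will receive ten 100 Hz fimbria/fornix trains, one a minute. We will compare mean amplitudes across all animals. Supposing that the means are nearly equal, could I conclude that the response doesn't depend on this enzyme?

Loss of sensor sensitivity comes to mind first, but the bracketing calibrations will expose that.

What remains is that I'm summarizing each group as though its members all respond in one mode. With two modes, a mean depends on both the response within each and the numbers in each, and a difference in one can cancel a difference in the other.

In BOLD recordings, this stimulation gives about half of rats a prolonged first hippocampal response, probably from afterdischarges, followed by larger late responses. My sensors may register something similar, though I can't assume its size or direction. Extra high responders in the drug group could offset real inhibition, and I would wrongly dismiss the enzyme.

I'll therefore inspect each first response under coded labels, relative to its initial baseline, adding field recordings where possible because oxygen recovery is an unproven marker. If recovery times separate into brief and prolonged clusters, I'll classify sessions before averaging. After confirming a plateau over trains five to ten, I'll take one late mean per rat and compare treatments within a class. With only about five rats per treatment in each, I'll give confidence intervals, along with the class counts and pooled result in case the drug changes who enters which class.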